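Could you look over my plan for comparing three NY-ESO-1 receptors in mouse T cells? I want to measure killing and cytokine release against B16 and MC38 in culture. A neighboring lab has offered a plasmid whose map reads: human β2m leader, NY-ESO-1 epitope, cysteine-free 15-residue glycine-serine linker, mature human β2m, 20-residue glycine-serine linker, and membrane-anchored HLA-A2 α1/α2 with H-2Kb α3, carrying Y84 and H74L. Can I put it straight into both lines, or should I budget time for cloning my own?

Use the plasmid unchanged in both lines. Borrowing a single-chain trimer causes trouble with this hybrid and epitope when it contains mouse β2m plus either Y84A or a disulfide trap. On B16, those constructs elicit nothing from T cells that readily kill peptide-pulsed targets. Your map has the human leader, human β2m, native Y84, H74L and the appropriate linkers. That is the complete working design, and it is recognized on both B16 and MC38 in culture.

You can proceed with an ordinary receptor comparison.

1. Introduce the construct into each line and stain for human β2m to confirm surface expression. The stain shows that the molecule is there, and your cocultures will show whether each receptor recognizes it.

2. Prepare both lines with a matched trimer carrying an irrelevant epitope, so that you can tell how much of each response is specific to NY-ESO-1.

3. Run a nearly nonbinding receptor beside your three candidates. Even poor receptors can respond somewhat to this trimer, more on MC38 than on B16, so judge the candidates against that control separately in each line.

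4. Measure killing and cytokine release as you intended.

5. If a candidate comes out negative, compare those same T cells on trimer cells and on peptide-pulsed cells expressing the untethered hybrid heavy chain. Pretreat both targets with IFN-γ. For B16, pulse with 10 µM NY-ESO-1 peptide, using the C9A variant to avoid unwanted disulfides, and add two T cells per target. Specific killing of the pulsed cells alone would direct your attention to the construct.

Nothing on this map calls for a redesign, so accept the offer and start making the two lines.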